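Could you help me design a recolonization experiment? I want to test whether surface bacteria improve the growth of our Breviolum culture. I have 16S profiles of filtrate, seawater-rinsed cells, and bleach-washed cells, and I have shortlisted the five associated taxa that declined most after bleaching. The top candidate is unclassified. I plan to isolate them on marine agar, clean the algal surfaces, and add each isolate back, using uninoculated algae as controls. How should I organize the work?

Image your five candidates before building the experiment around them, and list them meanwhile as closely associated, location unresolved, with both read percentages.

Your shortlist could include an endosymbiont. These can make up about a third of rinsed-cell reads yet less than 5% after bleach, possibly because internal DNA is damaged or a large extracellular population is removed. Such a bacterium might never grow on agar and might persist inside your cleaned controls, undermining the comparison. The evidence is thin, and ordinary surface bacteria decline too, so check each candidate.

1. Place the sequences phylogenetically, watching for obligately intracellular lineages, and use 18S sequencing to look for other hosts.
2. Run fluorescence in situ hybridization with specific probes and antisense controls. Examine orthogonal confocal views of many cells at several growth stages.
3. Take candidates seen only outside forward to plating. Handle internal ones separately, since they may need living hosts.
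4. Let the cleaned algae regrow, then verify each candidate's absence by specific digital PCR.
5. Compare growth in replicated inoculated and control flasks, retesting the controls at the end.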